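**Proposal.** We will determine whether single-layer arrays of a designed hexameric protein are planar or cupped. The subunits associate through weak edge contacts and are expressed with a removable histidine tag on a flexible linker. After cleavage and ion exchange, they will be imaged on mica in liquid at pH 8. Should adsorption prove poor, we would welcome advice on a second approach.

**Review.** This aim asks an easily bent structure to display its geometry while bound to a stiff substrate. Such structures may conform to whatever holds them, so cupped arrays could be reported as planar.

Untagged microcompartment shell proteins can fail to bind mica, and can form flat sheets when driven down with magnesium and higher loading, probably through direct adhesion. For your protein this is only a suspicion, but it should guide the fallback.

Try retaining the tag as a cationic tether. Start with 50–100 ng in MES at pH 6.5 without divalent cations, provided that the protein remains soluble, and lower the pH by half a unit if necessary. Tethered islands should stand somewhat taller than the protein's structural thickness. If they are cupped, check that the cupping survives a different linker or a short lysine tag.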